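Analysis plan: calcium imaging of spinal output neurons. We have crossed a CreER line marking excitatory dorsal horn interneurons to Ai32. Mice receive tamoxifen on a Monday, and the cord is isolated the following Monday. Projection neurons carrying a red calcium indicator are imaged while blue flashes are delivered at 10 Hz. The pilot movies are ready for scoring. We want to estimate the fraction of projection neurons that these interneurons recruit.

An evoked calcium signal is the end of a chain: opsin passes current, the interneuron spikes, and its target responds. A week after tamoxifen, that chain probably breaks before the spike, because photocurrent takes weeks to build. Counting silent targets would therefore understate recruitment.

We will treat negative pilot movies as inconclusive and image new animals at least three weeks after dosing, with equal intervals across groups. That interval rests on one driver line, so we will check it by patching labelled interneurons, measuring peak current at −70 mV during 500 ms of light, and plotting it against days since tamoxifen.

Using the imaging rig's own flash, we will then measure spike probability and jitter from rest at 0.1, 2 and 10 Hz. Some populations falter by 2 Hz, so the 10 Hz protocol stays only if ours follows it. Otherwise we will begin with ten 5 ms flashes at 0.1 Hz. The recruited fraction will be calculated only under conditions shown to fire the interneurons.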